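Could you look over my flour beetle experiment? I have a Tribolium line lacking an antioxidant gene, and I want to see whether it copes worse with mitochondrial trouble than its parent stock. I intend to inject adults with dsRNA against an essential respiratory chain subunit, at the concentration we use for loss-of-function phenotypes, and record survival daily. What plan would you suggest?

Animals stripped of an essential function can die equally fast with or without a protective gene, so your usual concentration could hide a real sensitivity. First inject parent-stock beetles with a dsRNA dilution series at constant volume. Select two doses that shorten life modestly, by around a fifth or slightly less. That figure is a tentative guide from nematodes, which is why you should try two. Then inject both lines, include matched control dsRNA, and verify similar knockdown. Compare survival by log-rank test and by the fraction of lifespan each line loses. Should both collapse together, dilute further.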